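A living preparation can have fuel and still lack what it needs. Isolated mouse muscle, stretched in buffer containing glucose and amino acids, activates growth signals without detectably making more protein. In complete medium it does both, possibly thanks to an unidentified nutrient.

Retinal cells in buffer show a similar dependence on their rations. Red light increases their nitric oxide signal when they have pyruvate, but decreases it when they have succinate. The explanation is unproven, but again a minimal menu shapes the answer.

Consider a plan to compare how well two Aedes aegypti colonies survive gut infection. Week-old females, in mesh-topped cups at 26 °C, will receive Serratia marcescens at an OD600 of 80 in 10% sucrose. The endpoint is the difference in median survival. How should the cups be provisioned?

The simplest arrangement makes one mixture both treatment and total diet, so that any deficiency is recorded as frailty. The suspension corresponds to the buffers, and the missing item is clean water. Its absence shortens survival by an uncertain route, and unequally across bacterial strains. Colonies may also be affected unequally, making a thirstier one seem more susceptible.

Enriching everything, as for muscle, will not do, because clean sugar would let mosquitoes bypass the bacteria. Supply only sterile water, on a separate feeder in every cup, changed daily. Include matched cups without water for both colonies and their controls. Confirm infection in about six guts per group at 24 to 48 hours, and report the two conditions separately.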